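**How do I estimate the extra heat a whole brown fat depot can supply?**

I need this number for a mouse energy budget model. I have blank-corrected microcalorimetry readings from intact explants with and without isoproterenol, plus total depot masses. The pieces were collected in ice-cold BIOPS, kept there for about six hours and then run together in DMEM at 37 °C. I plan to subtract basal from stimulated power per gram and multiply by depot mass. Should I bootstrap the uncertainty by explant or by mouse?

**Best answer:** Bootstrap by mouse, but remeasure the baseline first. Hours on ice, even in BIOPS, can halve basal heat despite rewarming while leaving stimulated heat largely intact. If true basal power is B and stimulated power is 2B, the reserve is B. Halving the baseline makes it 1.5B, and bootstrapping cannot remove that bias. Nor should you simply double your baseline, since your actual loss is unknown.

Collect new 4–22 mg pieces directly into 37 °C high-glucose DMEM containing HEPES, stabilized glutamine and 1% BSA. Keep them there no longer than six hours. Weigh them, load at equal total volume, add agonist just before sealing and equilibrate for about 45 minutes. Subtract blanks and use a common window before the cumulative curves flatten.

Small losses during warm holding haven't been excluded, so include tissue harvested just before loading. Check the held-to-fresh ratio of basal heat per gram and its confidence interval, because a vigorous isoproterenol response won't reveal a depressed baseline. Then apply your formula, labeling the result an ex vivo estimate.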